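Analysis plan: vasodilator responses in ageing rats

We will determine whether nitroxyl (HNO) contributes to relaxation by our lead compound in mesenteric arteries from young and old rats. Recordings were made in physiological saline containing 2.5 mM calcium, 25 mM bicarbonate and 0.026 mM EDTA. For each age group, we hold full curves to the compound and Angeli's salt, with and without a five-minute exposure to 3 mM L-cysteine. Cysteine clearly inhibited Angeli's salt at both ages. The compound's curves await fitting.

We will use the standard comparison of curves with and without cysteine. That comparison can mislead in chelator-free solution, where cysteine may fail to inhibit an authentic HNO donor. Our saline contained EDTA, and the reference donor was inhibited in each group, so no repeat experiments or adjustments are needed.

For each animal, we will fit pEC50 and maximal relaxation under both conditions. Subtracting the cysteine pEC50 from the control value gives ΔpEC50, and 10^ΔpEC50 gives the fold shift. Mean ΔpEC50 and mean change in maximum will be presented by age with 95% confidence intervals.

A loss of potency or a fall in maximum will each qualify as inhibition. Either will be described as support for HNO involvement. We will stop short of claiming proof, because cysteine can also inhibit other dilators, including sulfide donors. If both measures are unchanged, with intervals tight enough to exclude a meaningful effect, we will take this as evidence against extracellular HNO at that age.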